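Flash a light at glacier algae after months of cold storage, and their fluorescence may resemble that of an active population. Ask them to sustain photosynthetic electron flow, and you may detect none. The flash reveals only the potential of whatever apparatus still responds.

Now consider cullins, the scaffolds of complexes that tag proteins for disposal. A slightly altered cullin can bind its partners and be switched on normally, yet leave its target undegraded, probably partly through weaker target capture. The mechanisms are unrelated, but each test omits something that the finished job requires.

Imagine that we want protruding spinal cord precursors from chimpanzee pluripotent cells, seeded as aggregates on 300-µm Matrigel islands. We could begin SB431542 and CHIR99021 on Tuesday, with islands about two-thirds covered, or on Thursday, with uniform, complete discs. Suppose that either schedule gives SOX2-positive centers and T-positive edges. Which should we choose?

You may call it a tie and take Thursday for its uniformity. But the tie is in cell fate, our counterpart of the algal flash and the assembled complex. Raising a protrusion is a further task, and equal staining could make an inferior schedule look just as good.

To know which is inferior, we need experience with the tissue. Human colonies induced before they fill usually protrude, whereas full ones mostly become domes despite correct patterning. The explanation may be mechanical, and we cannot yet assume that chimpanzee cells agree.

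So choose Tuesday provisionally, with islands at least half covered and matrix still bare, and keep a few Thursday wells for comparison. Give each three days of 10 µM SB431542 and 3 µM CHIR99021. Then view them from the side, and keep the schedule that gives more localized protrusions above a flat base.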